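In C. elegans selections for dominant suppressors of unc-17(e245), giving EMS to young adults produces F1 candidates that look suppressed but mostly fail to transmit the trait. If you mutagenize young adults and pick in the F1, expect most fertile candidates to give no line. Candidates from parents treated at L1 to L3 nearly always transmit. Most from L4 parents do too, and the evidence for a modest loss at that stage is thin.

The failing F1s are probably mosaics, with mutant body tissue and a nonmutant germline. EMS lesions may become fixed as mutations only after a variable number of divisions, so after late treatment fixation could happen inside the embryo. Alternatively, damaged gamete DNA first replicates after fertilization, so even immediate mispairing on one strand could make a mosaic. Either explanation favors earlier treatment. The effect is not established for other dominant phenotypes, but staging is cheap, so avoid adults in those F1 EMS screens too.

Customary L4 treatment remains appropriate when you first pick mutants in the F2 or later, because those mutations have already passed through the F1 germline. Likewise, keep any line from late treatment that already breeds true.

One way to stage parents is to bleach adults, hatch the eggs overnight in M9 buffer, and feed the arrested L1s until they reach the stage you want. Then treat with 0.05 M EMS for 4 hours.

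Divide the treated parents among many plates. In the unc-17 selection, L1 treatment cuts broods by about a third and usually gives clusters of a few mutant siblings, far smaller than the quarter of a brood expected from immediate fixation in one of two germ cells. Siblings are still common, so count only one line per plate as independent.

Single each F1 candidate and score its F2. Most transmitting candidates are heterozygous and give about three-quarters mutant progeny, while a few are already homozygous and give only mutants. Discard those that give none.

Whenever you plan to pick dominant mutants in the F1, give EMS to synchronized L1 to L3 larvae.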